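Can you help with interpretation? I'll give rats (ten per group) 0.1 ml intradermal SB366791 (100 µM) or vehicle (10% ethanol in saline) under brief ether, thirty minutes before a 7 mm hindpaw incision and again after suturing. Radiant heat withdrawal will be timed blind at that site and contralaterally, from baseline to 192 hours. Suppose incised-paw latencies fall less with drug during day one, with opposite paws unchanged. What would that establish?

I'll start with where the drug goes. Each injection contains 10 nmol, or about 3 µg, of SB366791. Assuming it goes in at the incision site, some will bind tissue, some will leak from the wound and the rest will gradually enter the blood. A starting concentration of 100 µM leaves room for considerable loss while still blocking TRPV1 locally. Even complete absorption of both doses gives only roughly 20 to 25 µg/kg in an adult rat, so systemic analgesia is unlikely, which fits the unchanged opposite paws.

Next I wonder about the punctures, blister and ether. They could alter sensitivity or heat transfer early on, but both groups receive them, and the fluid and anaesthetic clear quickly. Ethanol deserves more thought because it sensitises TRPV1, so the drug could be blocking irritation from its own vehicle. However, 10 µl of ethanol should disperse over minutes to an hour or so, whereas an incision produces strong heat hypersensitivity for days. It might colour the earliest reading, but it would have to rival the incision for many hours to explain a difference across day one.

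Finally, the heat has to excite nerve endings and trigger a movement that gets timed. Sedation or motor impairment would lengthen that time on both sides, so the normal contralateral latencies argue against either. The number captures only heat-evoked withdrawal, leaving out mechanical sensitivity and spontaneous pain.

I would conclude that local SB366791 reduces heat hyperalgesia during the first day after incision, relative to vehicle, supporting a contribution from peripheral TRPV1. Because every treated rat gets both doses, I couldn't attribute the benefit specifically to the one given before surgery. If the groups converge later, that would fit drug clearance and would not show that TRPV1 had stopped contributing.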